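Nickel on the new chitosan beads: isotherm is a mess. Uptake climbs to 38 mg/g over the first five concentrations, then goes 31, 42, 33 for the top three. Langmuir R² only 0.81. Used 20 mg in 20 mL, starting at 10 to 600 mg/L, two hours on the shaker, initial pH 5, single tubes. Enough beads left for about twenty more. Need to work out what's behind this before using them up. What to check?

My best bet is a plateau near 35 mg/g plus subtraction noise. At 1 g/L, the 600 mg/L tube loses only about 6% of its nickel, so a 1% measurement error shifts uptake by 6 mg/g.

I'll first reread the top three supernatants alongside their starting solutions, using triplicate dilutions, which costs no beads. If uptake moves by several mg/g, the scatter is analytical.

Next I'll repeat those three in triplicate with 20 mg in 4 mL, giving roughly a 30% drop at the top. Two more tubes shaken for 24 hours will test whether two hours is enough. If scatter persists, I'll check final pH, since chitosan raises it, and bead moisture. That leaves nine tubes to fill in the curve before fitting Langmuir by nonlinear regression.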